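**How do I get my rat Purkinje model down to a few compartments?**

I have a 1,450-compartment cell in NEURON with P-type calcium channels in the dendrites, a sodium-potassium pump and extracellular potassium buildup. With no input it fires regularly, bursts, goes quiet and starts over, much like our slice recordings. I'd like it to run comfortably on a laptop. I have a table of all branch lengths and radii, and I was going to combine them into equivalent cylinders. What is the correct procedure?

**Accepted answer**

Equivalent cylinders alone will probably cost you the regular firing. They make the tree much shorter, and rescaling area doesn't give that length back. Your tonic phase survives only while potassium current holds the excitable dendrites in check, and a closely coupled soma probably overwhelms that brake at once. Piling on dendritic load is unlikely to help. You need a long, thin, active spacer.

Start by copying the soma as it is. Sort your table into three successive groups, and turn each into a cylinder of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ.

Next, insert the spacer between the soma and the first cylinder, with `L = 400` and `diam = 3`, and give it the dendritic mechanisms and passive parameters. The spacer and first cylinder get your smooth-dendrite `cm`, and the outer two get the spiny value.

Then work out C = old dendritic area / new dendritic area, counting the spacer. In all four sections, multiply `cm`, calcium shell depth and every channel, pump and exchanger density by C.

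Spend most of your effort sweeping the spacer's dimensions at your own `Ra`, refreshing C as you go. Accept only a geometry that gives the whole cycle. Instant bursting calls for more length. Absent bursting is ambiguous, so sweep both ways: overlong dendrites can lose it, and so can overly short ones, as happens in neocortical pyramidal models.

After that, fit tonic duration with the potassium accumulation coefficient. Start at the original divided by C, and be ready to go up to about a third lower.

Finally, plot soma and dendrite against the big model. Each burst should have one calcium spike, and regular firing should have none. If your cycle is pump-driven, turning the pump down should take both through nonstop bursting into depolarization block. These dimensions come from a single hand-tuned case, and the spacer isn't anatomy, so check synaptic responses if you add inputs.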